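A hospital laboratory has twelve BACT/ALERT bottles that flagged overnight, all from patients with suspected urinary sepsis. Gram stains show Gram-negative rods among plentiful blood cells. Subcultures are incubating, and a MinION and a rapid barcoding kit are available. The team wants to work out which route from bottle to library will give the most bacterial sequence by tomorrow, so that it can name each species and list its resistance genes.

A quick estimate would treat this broth as blood and predict a huge gain from removing human cells. But bacteria have multiplied before a bottle flags, leaving only about 30–40% of bases human.

Let T be total output and h the human fraction. Untreated broth gives T(1−h) bacterial bases. Perfect depletion gives rT, where r is the share of output that survives the treatment. The gain is therefore r/(1−h), or about 1.6-fold when r is 1. Once r falls below roughly two thirds, depletion loses data. Depleted extracts can be impure enough to kill pores, pushing r toward zero.

So protect T. Put 1–1.5 mL of untreated broth straight through the QIAamp BiOstic Bacteremia kit, which removes inhibitors. If A260/230 is below 2.2 or A260/280 is below 1.8, clean with 1.8× AMPure XP beads and remeasure. Barcode 200 ng of each passing extract, and discard human reads computationally.

Depletion does work in some laboratories. To learn whether it pays in yours, run split samples on separate flow cells and compare bacterial bases per hour.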